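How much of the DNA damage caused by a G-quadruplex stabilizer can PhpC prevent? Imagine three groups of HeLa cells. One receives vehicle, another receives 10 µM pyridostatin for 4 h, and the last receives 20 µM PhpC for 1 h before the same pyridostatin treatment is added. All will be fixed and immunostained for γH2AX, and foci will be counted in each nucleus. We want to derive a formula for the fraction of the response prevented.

Begin with what contributes to a count. A nucleus contains background foci plus those induced by treatment. Call the mean background b and the number added by pyridostatin d. The vehicle and pyridostatin means are then

U = b and S = b + d.

PhpC could enter in two places. It could move the background by an amount a, and it could prevent a fraction f of the induced foci. The combination mean is therefore

C = b + a + (1 − f)d.

Subtracting gives

S − C = fd − a.

The direct difference thus measures protection only when a is zero. That condition fails when G-quadruplex foci are stained with azMultiTASQ in pre-extracted, fixed HeLa cells. There, PhpC alone raises the cytoplasmic count roughly four- to fivefold, and a PhpC-only group is needed to measure the shifted background.

Here the stain is γH2AX. At this dose and duration, PhpC alone leaves γH2AX foci unchanged in HeLa cells, whatever produces the extra azMultiTASQ foci. We can set a to zero and substitute d = S − U to obtain

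f = (S − C)/(S − U).

This is the ordinary comparison with stabilizer alone, and the three planned groups supply every term. Apply it as follows.

1. Stain and image the groups identically, and count nuclear foci with one fixed threshold.
2. Average the counts within each group to get U, S and C for each independent experiment.
3. Calculate f for each experiment. It equals zero when the combination matches pyridostatin alone, and one when the combination matches vehicle.
4. Calculate the mean and confidence interval across experiments.

Expect C to fall below S, since PhpC roughly halves the stabilizer-induced fold rise in this marker. Run the three groups as planned, and report 100f as the percentage of the pyridostatin-induced γH2AX response prevented.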